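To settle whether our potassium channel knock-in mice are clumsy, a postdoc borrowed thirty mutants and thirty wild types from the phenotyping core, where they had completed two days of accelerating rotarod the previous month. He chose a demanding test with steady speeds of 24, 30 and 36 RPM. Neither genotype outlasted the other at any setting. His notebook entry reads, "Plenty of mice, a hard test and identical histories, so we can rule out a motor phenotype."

Those two days at the core leave the question open. Time on the rod reflects learning as well as coordination, and clumsy mice that still learn can close the gap within a few sessions, even for high speeds on another protocol. Identical histories need not bring identical benefits.

The entry should read, "No difference was detected after previous accelerating rotarod testing; compensation through practice cannot be excluded." He should then run the same speeds on age-matched mice with no rod experience. A deficit there would point to compensation, whereas another null would support normal coordination.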